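A physiologist would naturally assume that neurons relieved of inhibition just go on firing harder. But I read that deleting an inhibitory receptor subunit in the adult mouse hypothalamus can kill them over weeks, probably through overexcitation. Obesity credited to altered signalling may then come from missing tissue.

Yeast offer something similar. They tolerate sorbitol, yet many die, for unknown reasons, when mating pheromone comes with it. The dead stop making reporters and can glow red, as though they had chosen one signalling pathway over another. Both treatments go beyond what the cells were known to bear, and the casualties pass for a response.

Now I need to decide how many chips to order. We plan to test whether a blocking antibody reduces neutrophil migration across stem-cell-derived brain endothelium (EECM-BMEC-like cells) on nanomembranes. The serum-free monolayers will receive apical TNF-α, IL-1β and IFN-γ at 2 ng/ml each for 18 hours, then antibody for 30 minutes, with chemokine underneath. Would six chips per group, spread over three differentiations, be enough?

Any sample size assumes that the cells survive the stimulus, and ours is a combination at a strength customary in other cultures. Where tolerance is only assumed, accumulating damage can supply the signal. My monolayer corresponds to the neurons, the cocktail to pheromone plus sorbitol, and neutrophil passage to the misleading glow. Neutrophils would cross bare membrane, I would call that inflammation, and a useful antibody might look ineffective. More chips would only repeat the error. Nor can I exclude dead cells as a yeast worker would, because their holes remain.

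The actual limits have to be looked up, and nobody knows why they are so low. Overnight, about 10 pg/ml of each cytokine activates these cells, 25 pg/ml disrupts most barriers, and 50 to 100 pg/ml removes cells. We would be using two hundred times the useful dose.

My first order is therefore for a pilot at 0, 1, 10, 25, 50 and 100 pg/ml for 18 hours. I will inspect each whole live membrane by phase contrast, then check permeability, ICAM-1 and nuclear counts. I will calculate replicates from the scatter in migration at a dose that preserves coverage, probably 10 pg/ml.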